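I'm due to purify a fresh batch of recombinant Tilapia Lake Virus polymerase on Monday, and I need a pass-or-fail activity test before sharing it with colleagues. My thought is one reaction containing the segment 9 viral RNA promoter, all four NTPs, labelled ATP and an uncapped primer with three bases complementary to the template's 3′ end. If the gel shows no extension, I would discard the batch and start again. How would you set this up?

Make the pass-or-fail primer one that matches only two template bases and ends in two cytidines. Your proposed test would have you throwing away good protein. Active enzyme gives no detectable product from the uncapped three-match primer when all four NTPs are present, and only a faint band with ATP and UTP. The two-match primer gives product either way. This has been seen repeatedly, although only qualitatively and for one pair of primers.

1. Order your primer without its last base. It will then end opposite the second template base, which occupies the +1 position of the active site. An uncapped 9-mer is adequate. If you want stronger bands, use a capped primer of 11 to 13 bases with the same ending.

2. Assemble the fresh enzyme with the promoter and primer, and divide it between two tubes. Give one ATP and UTP and the other all four NTPs, with the same amount of label in each.

3. Prepare matching tubes without enzyme and without primer. If you have a batch that you trust, run that too, so that faulty reagents can't be mistaken for faulty protein.

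4. Incubate everything for the same time, stop the reactions, and load them on one denaturing gel with size markers.

5. Read the whole lane. The short product from the partial mix can disappear in the full mix merely because it has been extended further. Some read-through is normal, as are two long products with four NTPs, though exactly what those two are remains open.

6. If the lanes are empty, check the RNA and nucleotides and repeat. Leave any three-match reaction out of the verdict, since its blank full-mix lane says nothing about the batch.

Release the batch if the two-match primer gives enzyme-dependent extension in both mixes. Purify again only if it fails with reagents you have shown to work.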